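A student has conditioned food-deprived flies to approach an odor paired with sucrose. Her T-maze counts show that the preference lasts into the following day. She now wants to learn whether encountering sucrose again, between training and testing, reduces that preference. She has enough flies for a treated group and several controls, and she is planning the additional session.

Give the sucrose in agar vials resembling the starvation housing, with no added odor.

**1. How should she run the session?**

Three hours after training, she should tip flies into 25 ml vials containing 3 ml of 1% agar and lined with dried sucrose paper. Parallel controls get plain paper. After five minutes, both groups return to sugar-free vials until testing at 6 or 27 hours after training.

**2. Why not reuse the maze tubes, or accompany the sugar with an unrelated scent?**

Either choice can hide the entire effect. Sucrose in maze tubes tends to leave learned approach unchanged, and a novel odor protects the memory even in vials. She could wrongly decide that the memory is resistant.

**3. Would flies trained in vials need a different container for the exposure?**

No. Vial exposure works for them too, so matching or mismatching the training context does not decide the outcome. The critical feature is unknown and the evidence comes from one laboratory, so she should validate any alternative alongside housing vials.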